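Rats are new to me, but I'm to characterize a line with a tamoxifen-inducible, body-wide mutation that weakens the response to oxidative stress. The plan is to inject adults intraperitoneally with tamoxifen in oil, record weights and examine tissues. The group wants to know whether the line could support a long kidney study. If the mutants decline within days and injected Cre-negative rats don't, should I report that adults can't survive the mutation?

That result wouldn't be enough. Only the mutants would have faced the mutation and the injections together, so the controls couldn't tell me whether the mutation alone was responsible.

I'm thinking of adult Rosa26-CreER mice with both Mdm2 copies switched to I438K. They reach humane endpoints with gut damage after intraperitoneal tamoxifen in sunflower oil, but keep their weight and an essentially normal gut when efficiently switched by the same doses subcutaneously. The effect is known for that mouse allele, driver and schedule, so in my rats it is a possibility to check.

If they sicken, I'll assign a few mutant littermates to each of those two routes, giving both groups the same approved rat doses. I'll weigh them every day and take gut samples on one shared day, within humane endpoints, for histology and recombination of the target allele. I need the recombination measurement because healthier rats might simply be less switched. Similar switching with injury only after abdominal injection would indicate a route effect.

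I'll write that comparison into the plan now and run it before giving any verdict of lethality.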